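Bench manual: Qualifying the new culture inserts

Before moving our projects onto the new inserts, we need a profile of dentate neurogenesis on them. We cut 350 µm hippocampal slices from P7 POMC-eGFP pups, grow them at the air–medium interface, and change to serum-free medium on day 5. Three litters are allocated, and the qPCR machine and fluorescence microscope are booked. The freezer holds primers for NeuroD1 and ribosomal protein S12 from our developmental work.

1. Order DCX and Hes5 primers first. Our NeuroD1 assay could pass cultures that have lost around 90% of their granule cell production, because that transcript can persist near its initial level through day 15. Marking progenitors in the intact brain does not qualify it for this job.

2. Freeze pools of six slices straight from the chopper, then on days 1, 3, 7 and 15. Only fresh tissue captures the level before the rapid early drop.

3. Subtract the S12 Ct from each target Ct to correct for input. Convert this ΔCt to percent of starting expression with 100 × 2^−(ΔCt − mean day 0 ΔCt).

4. Look for an approximate halving of both new targets at day 3, followed by a slide to about a quarter. Support for these figures is slim and they apply to drug-free cultures, so do not make them pass marks. The true loss of new neurons is larger.

5. Photograph eGFP in sister slices daily at one exposure and subtract background. This gives an independent check, and a transcript that stays flat while fluorescence fades is disqualified. Include previously unimaged slices to exclude bleaching.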